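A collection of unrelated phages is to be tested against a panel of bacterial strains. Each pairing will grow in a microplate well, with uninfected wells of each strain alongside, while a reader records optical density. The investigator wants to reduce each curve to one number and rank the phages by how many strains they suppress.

A hasty ranking could put one of the broadest phages last. The conventional virulence index stops counting when the control enters stationary phase, yet some phages lyse cultures only after that.

To see the consequence, let a control rise linearly from near zero to density K at hour s and then stay level. Its area through 24 hours is K(24 − s/2). Let an infected culture match it until a later hour L, then drop to a fraction f of K. At hour s the areas are identical, so the phage appears inert. By hour 24 the lost area is K(1 − f)(24 − L), giving an infected-to-control ratio of

R = 1 − (1 − f)(24 − L)/(24 − s/2).

With illustrative values of s = 8, L = 12 and f = 0.25, R is 0.55. The entire signal lies beyond the conventional endpoint, which leads to this procedure.

1. Infect 200 µL of exponential culture at OD600 0.1 with about 0.1 phage per cell, and read every 15 minutes.
2. Integrate every curve over the same 0–24 hours, and divide each infected area by its own strain's control area.
3. Count R below 0.8 as susceptible, checking that this lies outside control variation.
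4. Report speed separately, as the first time the cumulative ratio falls below 0.8.
5. Rescore at stationary phase and inspect changed calls for late lysis or early lysis with regrowth.
6. Confirm hits by plating dilutions of purified phage, trying 0.3% top agar if plaques are invisible.
7. Select for complementary coverage, keeping late lysers, and sequence early to exclude temperate phages.

The formula also shows that lysis near hour 24 barely registers. That endpoint is practical rather than proven best, so pilot a longer run if infected cultures are still falling relative to controls.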